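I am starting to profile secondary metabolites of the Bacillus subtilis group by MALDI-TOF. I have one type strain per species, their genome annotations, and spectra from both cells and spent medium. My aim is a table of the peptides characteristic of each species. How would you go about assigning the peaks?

Assign products from chemical evidence for each exact strain, and run a known producer and further isolates alongside. Type and laboratory strains can lack their species' signature lipopeptide even with the gene cluster present, so genome annotations overpredict. Judge each absence where the compound would accumulate: pumilacidins are mainly cell-bound, whereas spent medium commonly shows bacillibactin. If the producer works, protein fingerprinting confirms identity, and the compound stays missing across media, times and fractions, record it as not detected under those conditions. Do not extend that result to the species.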